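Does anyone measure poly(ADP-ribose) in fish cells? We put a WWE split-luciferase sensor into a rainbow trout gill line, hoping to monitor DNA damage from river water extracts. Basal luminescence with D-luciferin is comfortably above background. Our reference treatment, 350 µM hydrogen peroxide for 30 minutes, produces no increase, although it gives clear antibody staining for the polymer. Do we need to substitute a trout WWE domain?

You probably do not, since the domain recognizes the same polymer across species. Try much less peroxide first. Doses suited to antibodies can suppress this reporter's luminescence while polymer is abundant. Its approximate working span is only 12.5–50 µM at 30 minutes, and because that guidance comes from one human line, you must map it in trout.

Plate 5,000–20,000 cells per well in 96-well format a day beforehand. Expose about eight wells each to vehicle or a twofold series spanning roughly 3–200 µM. Half an hour later, replace the liquid with medium containing 150 µg/mL D-luciferin, wait four minutes, and record the light.

Do the same with a control sensor whose N-terminal half carries the nonbinding WWE mutation R163A. Normalize each line's treated means to its own vehicle mean. Pick a reference dose where the real sensor is climbing and the control is unmoved, then confirm that inhibiting PARP weakens the signal and inhibiting PARG strengthens it.

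Keep that control for the river extracts too. A sample that darkens both lines is interfering with the measurement.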